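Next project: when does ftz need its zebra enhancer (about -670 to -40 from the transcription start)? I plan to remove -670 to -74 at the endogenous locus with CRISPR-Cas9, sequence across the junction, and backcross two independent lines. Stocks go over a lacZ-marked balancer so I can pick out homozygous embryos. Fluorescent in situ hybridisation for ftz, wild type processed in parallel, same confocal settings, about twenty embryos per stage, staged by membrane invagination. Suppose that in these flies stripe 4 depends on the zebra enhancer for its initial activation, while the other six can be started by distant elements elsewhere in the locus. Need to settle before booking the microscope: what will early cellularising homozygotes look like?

I first wonder whether the usual way of identifying homozygotes works this early. Marked balancers are easiest to use in older embryos, and scoring by absence assumes that every carrier already expresses the marker. A late marker would let heterozygotes pass as mutants. Blastoderm markers such as hb-lacZ are available, though, and their RNA is detectable by cellularisation, so this is a matter of choosing the stock and including a lacZ probe. With ftz-lacZ, I would keep the ftz probe clear of any sequence shared with the reporter.

Next I ask whether the deletion really removes the activity. Enhancers are usually mapped in isolated reporters, whereas the native locus has other inputs and Ftz autoregulation. Here, the distant elements can start six stripes but cannot start stripe 4, and autoregulation needs some Ftz protein to begin with. The roughly 34 bp left from the zebra element is unlikely to replace the nearly 600 bp removed, and the core promoter remains available to the distant elements. Later recovery is possible, but it would not erase an initial defect.

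Timing also matters because wild-type stripes do not appear together, and stripe 4 is among the last. A very young control could therefore show a similar gap. Staging by membrane invagination handles this, since it is independent of ftz, and I can compare embryos at the depth where wild-type stripe 4 is first clear.

I expect early cellularising homozygotes to show six stripes, numbers 1, 2, 3, 5, 6 and 7, at roughly their normal positions, with stripe 4 absent or barely detectable and a wide gap between 3 and 5. The six may be somewhat fainter than in wild type. Both lines should agree. I would book the microscope and include later stages to see whether stripe 4 eventually appears.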